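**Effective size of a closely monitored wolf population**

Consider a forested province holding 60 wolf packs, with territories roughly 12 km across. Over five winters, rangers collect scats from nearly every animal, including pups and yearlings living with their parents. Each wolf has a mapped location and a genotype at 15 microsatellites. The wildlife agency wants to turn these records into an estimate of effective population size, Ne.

Most analysts would first remove close relatives over a generous distance, expecting fewer siblings to raise a sibship-based Ne. Yet in a near-census, thinning well beyond territory scale can lower it by a third or more, possibly by discarding neighbouring breeders. Instead, remove one member of each first-degree pair only within about 12 km, then run COLONY's full-likelihood method. Because evidence for this effect is limited, repeat at shorter and longer distances, reporting sample sizes. Favour the distance that agrees with demographic Ne, which for European wolves is roughly the pack count, here 60.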